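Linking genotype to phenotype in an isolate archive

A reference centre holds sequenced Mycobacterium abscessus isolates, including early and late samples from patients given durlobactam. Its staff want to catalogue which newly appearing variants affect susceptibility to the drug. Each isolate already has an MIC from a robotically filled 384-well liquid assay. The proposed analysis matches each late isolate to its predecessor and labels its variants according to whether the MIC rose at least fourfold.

The catalogue should be built on agar MICs. Loss of PonA1, a penicillin-binding protein, can increase the durlobactam MIC more than sixteenfold on agar, yet twofold or less in broth. Other resistant mutants can be similarly concealed. The liquid assay could thus label important variants harmless, and lowering its threshold would merely admit ordinary assay variation.

Each pair is retested alongside a susceptible reference, whatever its liquid result. Cultures at an OD600 of 0.05 are spotted, 15 µL per well, onto 7H10 agar in 48-well plates containing no drug or twofold dilutions from 1 to at least 128 mg/L. After five days at a locally validated temperature, such as 37 °C, the lowest concentration preventing visible growth is recorded. A late-to-early ratio of at least four, reproduced independently, is the working criterion for reduced susceptibility.

Frameshifts and premature stops in ponA1 deserve priority, although an intact gene does not exclude resistance. Because the discrepancy is known from only one strain background, the centre should retain both measurements and see how widely it holds.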